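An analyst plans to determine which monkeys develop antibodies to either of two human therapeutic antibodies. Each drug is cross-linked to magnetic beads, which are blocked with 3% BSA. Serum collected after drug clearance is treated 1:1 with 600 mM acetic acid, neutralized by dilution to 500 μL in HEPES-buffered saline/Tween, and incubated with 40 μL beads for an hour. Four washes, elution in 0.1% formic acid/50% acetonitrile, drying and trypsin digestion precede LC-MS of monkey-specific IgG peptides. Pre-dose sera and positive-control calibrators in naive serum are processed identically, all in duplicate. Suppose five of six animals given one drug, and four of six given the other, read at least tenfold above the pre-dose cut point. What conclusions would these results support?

An anti-drug antibody in this serum first encounters 300 mM acetic acid, which releases it from any residual drug. It must then recover and bind the beads. Most IgG tolerates brief acidification, but HEPES-buffered saline has limited buffering capacity, so the capture mixture could remain acidic, depending on the serum volume and buffer strength. That would reduce binding. It is an unlikely source of a tenfold rise over identically treated pre-dose serum, and the strong positives indicate that capture worked. A pH check and recovery of the low calibrator would show how much confidence the negatives deserve.

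During the hour on the beads, the antibody is surrounded by a large excess of unrelated monkey IgG, some of which will stick to the surface, BSA or human antibody and survive washing. Pre-dose sera contain the same background, including pre-existing reactivity. Nonspecific carryover would have to rise about tenfold after dosing in nine animals to explain the results, far beyond ordinary variation in total IgG.

Elution, drying and digestion then destroy the antibody's structure, but binding has already done its job and only the peptide sequences matter. Any human drug shed from the beads lacks the monkey-specific peptides, and sampling after clearance leaves little circulating drug to compete for capture.

The results support treatment-emergent, drug-binding IgG responses in five of six monkeys given one antibody and four of six given the other. The remaining three are negative at that sampling time only if they fall below the cut point itself. Both drugs are therefore immunogenic in these monkeys, but a difference of one animal does not rank them. Any concentrations are relative to the positive-control calibrator, and the assay does not establish neutralizing activity, exclude non-IgG responses or predict immunogenicity in humans.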